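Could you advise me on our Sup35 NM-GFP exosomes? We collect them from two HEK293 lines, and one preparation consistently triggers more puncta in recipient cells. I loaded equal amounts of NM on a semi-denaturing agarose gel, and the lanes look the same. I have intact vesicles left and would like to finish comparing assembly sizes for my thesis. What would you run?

Cross-link the vesicles before adding any detergent, because your gel destroys SDS-sensitive assemblies and blurs small oligomers. Treat NM-matched samples in PBS with 0.005% fresh glutaraldehyde for 15 minutes at 37°C, quench with Tris, and follow with SDS-PAGE and immunoblotting. Compare how the signal divides among monomer, oligomer bands, and material near the wells.

Alongside them, process exosomes and lysate from cells containing only soluble NM-GFP. Those exosomes can smear while their lysate stays monomeric, so smearing alone is no proof of aggregates. Get particle counts before linking size to seeding.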